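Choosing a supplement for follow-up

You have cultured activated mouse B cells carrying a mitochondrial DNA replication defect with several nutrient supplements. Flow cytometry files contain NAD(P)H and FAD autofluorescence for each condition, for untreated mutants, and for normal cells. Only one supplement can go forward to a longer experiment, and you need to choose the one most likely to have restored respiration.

Ranking supplements by how much they raise FAD/(NAD(P)H+FAD) may pick the wrong one. Although acute inhibition lowers this ratio, chronically defective B cells can lack nearly all the NAD(P)H normally gained during activation. Untreated mutants may therefore start above controls, and rescue could lower their ratio. Score recovery of the oligomycin response instead.

1. Set up resting and activated cells of each genotype, including every treatment. Compare matched surface-marker subsets, with unrecombined, reporter-negative cells as internal controls where available.
2. Give aliquots 45–60 minutes in glucose-free and glucose-containing assay media. Keep the acquisition temperature constant.
3. Use 355 nm excitation, with 450/50 for NAD(P)H and 560/40 for FAD. Exclude interference from antibodies, reporters and supplements. Report both medians and their ratio, noting whether activated NAD(P)H exceeds resting levels.
4. Perform the decisive test by recording a baseline, adding oligomycin titrated around 10 µM, and reading to a plateau. Favor supplements that restore a control-like NAD(P)H rise. A high ratio with little response suggests continuing impairment.
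5. Add 10 mM glucose to a separate starved aliquot. Rising NAD(P)H and a falling ratio demonstrate glucose use. Compensating mutants may respond strongly, so a lower ratio alone does not establish rescue either.
6. After oligomycin, add about 5 µM FCCP, which should reverse the rise in controls. If you continue with rotenone and antimycin A at 1 µM each, read repeatedly, because mutants can briefly overshoot.
7. Confirm the leading supplement by oxygen consumption. Use biochemical assays for any claim that it replenished NADH, since intensity cannot distinguish NADH from NADPH, or pool size from oxidation state.

The reversal rests on limited mouse B cell evidence, and other laboratories' results are mixed. Check its direction and size in your untreated mutants and controls before scoring anything.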